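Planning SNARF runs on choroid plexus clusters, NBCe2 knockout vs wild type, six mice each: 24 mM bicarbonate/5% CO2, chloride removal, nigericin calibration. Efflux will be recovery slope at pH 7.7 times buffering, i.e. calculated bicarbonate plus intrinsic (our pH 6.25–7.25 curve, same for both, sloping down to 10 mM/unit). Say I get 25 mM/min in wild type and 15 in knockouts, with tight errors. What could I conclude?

SNARF reports intracellular pH, and 7.7 is close to its pKa, so it is well placed here. Turning its slope into a flux depends on buffering, and your intrinsic curve stops at 7.25, so I would check how much that extrapolation matters.

At pH 7.7 with 5% CO2, intracellular bicarbonate is about 48 mM, contributing roughly 2.3 times that, or 110 mM per pH unit. Adding 10 gives about 120, so your fluxes imply slopes of roughly 0.21 and 0.125 units per minute. If intrinsic buffering were really zero or 20, both fluxes would move by about 8% and their ratio would stay put. To erase the difference, knockouts alone would need an intrinsic value near 90, which is implausible when both curves agree and are falling towards 10. The bicarbonate term assumes rapid CO2 equilibration, which is reasonable in perfused tissue so rich in carbonic anhydrase.

The dye also cannot tell which transporter moves the base. Chloride/bicarbonate exchange, other bicarbonate carriers and metabolic acid can all lower pH. Recovery in chloride-free medium largely excludes exchange for external chloride, whereas recovery after restoring chloride would include a substantial AE2 component, so state which you measured. If NBCe2 made no difference, these routes should give similar slopes in both genotypes at the same pH. Adaptation to the knockout could change their contribution, which limits how precisely you can assign the missing flux to NBCe2 itself.

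You could conclude that loss of NBCe2 reduces net base efflux at pH 7.7 by about 10 mM/min, or 40%, under these conditions. That supports a substantial role for NBCe2 in base extrusion from alkalinized choroid plexus cells, with other routes supplying the remaining 15 mM/min. The extrapolated intrinsic buffering does not threaten that conclusion.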